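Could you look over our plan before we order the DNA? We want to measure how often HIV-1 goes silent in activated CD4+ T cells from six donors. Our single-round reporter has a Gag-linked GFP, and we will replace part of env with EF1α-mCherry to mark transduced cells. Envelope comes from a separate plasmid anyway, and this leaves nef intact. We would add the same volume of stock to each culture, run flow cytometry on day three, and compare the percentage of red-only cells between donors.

Move EF1α-mCherry before you order. That part of env lies in the intron between the tat and rev coding exons, where a promoter cassette can severely deplete both proteins even though the exons are intact. Low Tat weakens LTR transcription, and low Rev limits export of the unspliced RNA encoding your GFP. Many cells could be red-only because of the construct.

1. Put the cassette downstream of the second tat and rev coding exons, near the env/nef junction, and accept losing Nef. Inactivate env with a separate internal deletion. Preserve the splice sites, Rev response element, polypurine tract and 3′ LTR.

2. Transfect the reporter and its unmodified parent in parallel. Measure spliced tat/rev by RT-qPCR, normalized to gag. Then measure tat and rev separately, since even a downstream cassette can shift their balance.

3. Infect each donor's cells at several doses. Calculate the active fraction as double-positive cells divided by all mCherry-positive cells. It rises with inoculum, probably because multiple proviruses supply more Tat, so with a fixed volume an easily infected donor would look less prone to latency.

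4. Plot active fraction against total infection. Compare donors or constructs only where their ranges overlap, using Deming regression because both axes contain error.

5. Follow the cultures beyond day five. Many cells that are silent on day three may simply be slow to turn on.

6. Supply Tat and Rev separately in trans. Tat should raise the active fraction and flatten its dose dependence, while Rev mainly restores output after stimulation. Suspect a defect if low tat/rev RNA accompanies a weak PMA/ionomycin response. Rescue by an activator plus a histone deacetylase inhibitor is no reassurance, since that combination can overcome Tat deficiency.

The placement evidence covers few reporters, and results differ between labs, so use steps 2 and 6 to check your own backbone. Nef loss may also matter in primary cells. If you need Nef, validate any design that retains it against its parent first.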